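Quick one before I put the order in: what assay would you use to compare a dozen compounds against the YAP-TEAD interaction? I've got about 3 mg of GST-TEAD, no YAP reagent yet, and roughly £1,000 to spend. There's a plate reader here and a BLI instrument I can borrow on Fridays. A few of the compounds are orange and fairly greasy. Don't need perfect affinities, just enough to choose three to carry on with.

I'd use competition fluorescence polarization with a red-labelled YAP peptide, provided your reader has polarization optics for that dye. Check this before ordering. A far-red label such as Cy5 avoids most interference from orange compounds, and 3 mg of TEAD is plenty.

Order a published YAP tracer peptide covering the omega loop, ideally the roughly 60 to 100 region for tighter binding, at 95 percent purity. Get a quote first, because a labelled peptide that long could take most of your budget. Leave enough for unlabelled peptide as a positive control and black, low-binding 384-well plates. A shorter, affinity-optimized published peptide is a good cheaper option.

Titrate GST-TEAD against 5 to 10 nM tracer in 25 mM HEPES at pH 7.5, 150 mM NaCl, 1 mM DTT and 0.01 percent Tween 20. Choose the concentration giving about 60 to 70 percent binding, and confirm that unlabelled peptide displaces the tracer. Then run eight threefold dilutions of each compound from 100 µM, in duplicate 20 µL wells at a constant 1 to 2 percent DMSO. Read at 30 minutes and two hours, and repeat on another day.

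Include compound plus tracer without protein, and inspect total intensity, because greasy compounds can scatter light or bind the dye. Retest the best with more detergent, and distrust any that lose activity or give very steep curves. Choose your three on reproducible, clean curves as well as IC50.

If the reader lacks polarization, order biotinylated YAP instead and use BLI. Load it lightly on streptavidin sensors and measure how much each compound reduces TEAD binding, with matched DMSO and reference sensors. Colour matters little there, but sensors cost money and Fridays will limit you. A competition ELISA with the same peptide and anti-GST detection is a cheap everyday alternative.

If your compounds target TEAD's palmitate pocket, they may bind without displacing YAP, so add a thermal shift test before discarding them.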